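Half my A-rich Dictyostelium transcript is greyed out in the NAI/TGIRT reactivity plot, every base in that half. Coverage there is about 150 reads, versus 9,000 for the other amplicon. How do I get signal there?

You need more reads from that amplicon. Grey means the positions failed the depth filter, so their reactivity is still unknown. Aim for at least 5,000 reads in both treated and DMSO samples, since lowering the cutoff to 150 would only display noise.

Run the PCR product on a gel first. A faint or missing band points to poor amplification, the likeliest problem with AT-rich Dictyostelium sequence. Amplify it in its own tube, lower extension to 60 to 65 °C for about two minutes, and try an annealing gradient from 48 to 58 °C. Longer primers placed on the most GC-rich patches also help.

If the band is strong, check the raw read counts. Few reads suggest underpooling or loss during cleanup, so quantify it separately and resequence with a larger share. Plenty of raw reads but few aligned suggest a reference mismatch or filtering of A-rich reads, so check the reference and turn off poly(A) trimming.

If the primers work on genomic DNA but not cDNA, repeat reverse transcription with a gene-specific primer closer to that region. The fallback is two or three overlapping amplicons of 150 to 250 bp, arranged so that each covers its neighbor's primer sites.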